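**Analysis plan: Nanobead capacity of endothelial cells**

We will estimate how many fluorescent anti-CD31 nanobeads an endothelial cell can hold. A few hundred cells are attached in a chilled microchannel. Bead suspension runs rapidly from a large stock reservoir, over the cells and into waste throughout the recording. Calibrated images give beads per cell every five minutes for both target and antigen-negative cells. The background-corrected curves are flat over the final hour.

The suspension passes over the cells once and goes to waste, so they continually meet fresh beads. In a closed tube, a plateau can fall well below capacity, possibly because a well-binding minority of beads runs out, and repeated incubations with new beads are then needed. Here the rapid flow already replenishes that supply, making additional rounds unnecessary. We will fit b(t) = A(1 − exp(−kt)) to the background-corrected counts and report A, with its confidence interval, as the capacity under these conditions.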